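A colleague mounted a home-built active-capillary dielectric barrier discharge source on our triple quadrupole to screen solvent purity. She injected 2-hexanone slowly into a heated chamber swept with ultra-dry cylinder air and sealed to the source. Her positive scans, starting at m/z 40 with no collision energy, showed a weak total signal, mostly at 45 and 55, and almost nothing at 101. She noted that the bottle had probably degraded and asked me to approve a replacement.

These spectra do not justify replacing the bottle. She assumed that the source is always soft, but its softness depends on water. In very dry air the leading reagent can be m/z 29, probably N₂H⁺. Proton transfer releases PA(M) − PA(B), where PA is proton affinity, M is the analyte and B is the donor's neutral form. With small ketones at 810–840 kJ/mol, N₂ at 494 and water at 691, N₂H⁺ releases roughly 320–350 kJ/mol, against 120–150 for H₃O⁺. Good 2-hexanone can thus end up almost entirely at 45 and 55. Searching for an NO⁺ adduct is unlikely to help.

I recommend the following checks.

1. Record a blank from about m/z 10, since her range hid the reagents. Ions at 29, 30 and 32 mean dry chemistry, and 37 with 55 means humid chemistry. With sample present, 55 alone is ambiguous.
2. Route about three quarters of the inlet flow through pure water, allow at least eight minutes and keep the humidity steady. Look for MH⁺ at 101 and its hydrate at 119. This is the decisive test and the right mode for screening.
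3. Restore dry air without altering the source, wait for stable reagent ions and save a separate reference. It can help distinguish isomers, although the signal may be over tenfold lower.
4. Compare that reference with collision-induced dissociation of 101 made in humid gas, starting near 20 V in argon. Matching major fragments and only a weak McLafferty ion at 58 support fragmentation by protonation.
5. React 29 with CO₂ at zero collision energy. CO₂ (PA 541) takes a proton from N₂H⁺ but not HCO⁺ (CO, 594), so a product at 45 supports N₂H⁺ without excluding some HCO⁺.

The explanation is inferred from a few compounds on one instrument, so these checks matter on her own design and voltages.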